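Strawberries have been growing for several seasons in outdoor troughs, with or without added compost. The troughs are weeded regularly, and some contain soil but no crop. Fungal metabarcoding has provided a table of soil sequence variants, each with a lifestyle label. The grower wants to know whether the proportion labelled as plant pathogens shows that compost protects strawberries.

The pathogen proportion is a sum over fungi that attack any plant at all. Write it as P = S + O, where S covers plausible strawberry pathogens, including generalists, and O covers specialists on other hosts. Weeding leaves mosses in place, so O can be large.

Taking differences between treatment means gives ΔP = ΔS + ΔO. The grower needs ΔS, yet a single moss parasite can move ΔP while ΔS is zero, or cancel a real change. Crop-free troughs cannot separate the terms, because omitting strawberries also alters shade, moisture and accompanying organisms. Both terms may fall together.

The separation must therefore come from the taxa. Since ΔP is the sum of the individual differences Δpᵢ, taxon i contributes Δpᵢ/ΔP. Verify the identities and hosts of the largest contributors. Refit without the dominant one, and without O, and report each effect size. Repeat for diversity, since evenness rises when a dominant taxon declines.

Protection becomes worth testing only if fungi in S respond, and a dominant strawberry pathogen belongs in S. This algebra shows what is possible, but how often moss is responsible is poorly known. Check moss cover and sequence moss and strawberry tissues separately.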